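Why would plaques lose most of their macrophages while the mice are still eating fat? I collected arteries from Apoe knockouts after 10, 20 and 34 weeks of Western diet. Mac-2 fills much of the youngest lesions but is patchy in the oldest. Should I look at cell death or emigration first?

First establish that the cells have gone. Mac-2 detects only macrophages carrying galectin-3, and these can dwindle from a majority to a small minority as plaques mature. That alone could produce your pattern.

Co-stain each time point for CD68, galectin-3 and nuclei, counting whole plaques in three to five sections per mouse. Plot CD68 against time to follow macrophage content. Separately, plot double-positive cells as a percentage of CD68-positive cells to follow phenotype. If only the second curve drops, you have no overall loss of macrophages to explain.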